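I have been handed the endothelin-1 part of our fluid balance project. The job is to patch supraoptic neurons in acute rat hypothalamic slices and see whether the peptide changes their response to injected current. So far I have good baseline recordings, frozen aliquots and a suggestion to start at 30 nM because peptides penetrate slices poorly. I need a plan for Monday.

What else in my slice will respond? Its blood vessels will, and if they tighten, the tissue may slide under my electrode. In mouse amygdala, even 1 nM brings constriction, unstable recordings and loss of spikes. If my cells went quiet at 30 nM, I could not call that neuronal signaling. Vehicle would not reproduce the constriction, and an antagonist could prevent it, so neither would tell me.

I'll dilute serially to 100 nM, then add 25, 50 or 100 µL per 50 mL of bath for 50, 100 or 200 pM. Each dose gets a fresh slice, with pictures of a large neighboring vessel before and during perfusion. I'll take the highest one that leaves the vessel and tissue still and holds series resistance within 15% for half an hour.

My guess is 200 pM, but that number is lightly supported and belongs to another species and region, so my own images must decide. Then I'll run current steps against time-matched vehicle. I won't assume these cells are inhibited, and I won't push the dose up if the change is small.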